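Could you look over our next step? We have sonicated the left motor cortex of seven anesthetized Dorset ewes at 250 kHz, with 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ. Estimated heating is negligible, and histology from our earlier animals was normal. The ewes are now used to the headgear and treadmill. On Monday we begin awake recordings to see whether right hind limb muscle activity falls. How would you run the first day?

Your recordings will capture every movement, including reactions that anesthesia previously masked. Most awake ewes may shake their heads or jump at your setting, despite acclimation and normal histology.

Spend Monday finding individual doses. Give each ewe about ten seconds of sonication, and whenever she reacts, turn it down and try again until she ignores it. Expect roughly 5 W/cm², occasionally much less, although the evidence behind that estimate is thin. Use her final intensity both on and off target. Suppression should remain detectable as a reversible right-sided drop of several percent.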